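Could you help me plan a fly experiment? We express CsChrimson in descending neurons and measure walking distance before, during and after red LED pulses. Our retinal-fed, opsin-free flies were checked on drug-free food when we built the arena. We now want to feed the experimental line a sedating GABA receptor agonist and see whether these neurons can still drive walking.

Feed the agonist to your opsin-free flies too. Flies can detect red LEDs, and sedation might alter their reaction, which would masquerade as preserved neural drive. The evidence for this is narrow and comes from mice, so measure it directly.

Run each genotype on agonist and vehicle food, keeping retinal and illumination identical. Score every fly's distance per minute during the pulses minus its baseline. Then subtract the drugged controls' average score from the drugged CsChrimson average. Conclude that the neurons still drive walking only if this difference has a confidence interval wholly above zero.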